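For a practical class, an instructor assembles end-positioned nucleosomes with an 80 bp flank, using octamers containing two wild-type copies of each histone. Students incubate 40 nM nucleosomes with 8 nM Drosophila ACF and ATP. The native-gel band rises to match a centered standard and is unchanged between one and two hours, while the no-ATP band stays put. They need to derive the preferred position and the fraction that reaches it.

ACF moves an octamer faster toward longer flanking DNA. With equivalent faces, the opposing rates balance when the flanks match, giving 80/2 = 40 bp per side and the slowest gel migration.

That balance breaks when one acidic patch is defective and the intact one faces the flank. Scarce enzyme can then leave a centered intermediate lingering, which calls for days of sampling. These octamers have two wild-type patches, so nothing biases them onward.

The students should report centering. Because signal tracks DNA amount, the centered fraction is upper-band intensity divided by total lane intensity, after background subtraction.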